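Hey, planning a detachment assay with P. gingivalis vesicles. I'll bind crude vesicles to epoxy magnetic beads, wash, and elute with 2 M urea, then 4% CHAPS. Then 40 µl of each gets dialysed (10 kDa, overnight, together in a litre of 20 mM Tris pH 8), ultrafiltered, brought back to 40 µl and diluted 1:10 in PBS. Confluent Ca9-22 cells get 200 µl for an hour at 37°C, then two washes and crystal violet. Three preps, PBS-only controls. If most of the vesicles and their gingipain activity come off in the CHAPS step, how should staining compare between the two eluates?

The main thing to size up is CHAPS carryover, since detergent could strip cells and mimic gingipain activity. Your 4% is about 65 mM, so dilution alone would leave 6.5 mM, around its critical micelle concentration and enough to damage a monolayer. But CHAPS dialyses well: its monomer is only 615 Da, plenty of it stays monomeric, and even its micelles are only about 6 kDa. A 40 µl sample should exchange over a few hours, and a litre gives a 25,000-fold dilution, or about 3 µM at equilibrium. Even if 5% remained, the cells would see only about 0.3 mM before counting any removal by ultrafiltration, which is unlikely to strip them in an hour.

Sharing the bath is also harmless. Urea equilibrates at roughly 80 µM, while gingipain catalytic domains, at around 50 kDa, and any vesicles stay behind their own membranes, so activity cannot move between eluates.

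The opposite risk is losing activity. Small samples lose some protein on membranes, and gingipains are cysteine proteases that work below their maximum without a reductant. However, they are abundant in these vesicles, CHAPS is mild, and they need not remain in intact vesicles to cleave adhesion proteins over an hour in serum-free PBS. Both eluates get the same handling, so moderate losses should shrink the contrast without reversing it. An hour in PBS can itself loosen cells, but your controls set that baseline.

Expect clearly weaker crystal violet staining with the CHAPS eluate, because more cells will detach and be washed away. The urea wells should stay close to the PBS controls, perhaps slightly paler if some activity eluted early. A CHAPS-only sample taken through the same cleanup, or gingipain inhibitors added to the eluate, would confirm that the loss is proteolytic.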